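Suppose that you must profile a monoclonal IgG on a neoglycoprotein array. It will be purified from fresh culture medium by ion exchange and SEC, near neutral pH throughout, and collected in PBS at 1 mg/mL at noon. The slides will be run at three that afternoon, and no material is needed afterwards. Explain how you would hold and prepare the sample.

Model answer: A purified protein waiting in simple buffer for a specificity test raises the question of whether handling will change what it binds. IgG that is frozen unprotected, or exposed to strong acidity, can develop false array signals, probably through aggregation or partial unfolding. These may look selective and escape analytical SEC, which is why frozen stocks receive trehalose or BSA.

That damage requires the stress to occur. This antibody meets no acid, and a three-hour wait gives no reason to freeze it, so there is nothing for a cryoprotectant to prevent.

I would leave it in PBS on ice, measure its concentration by absorbance, and dilute it into the normal binding buffer just before use. I would then run the array with the customary secondary-only control and interpret the profile as usual.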